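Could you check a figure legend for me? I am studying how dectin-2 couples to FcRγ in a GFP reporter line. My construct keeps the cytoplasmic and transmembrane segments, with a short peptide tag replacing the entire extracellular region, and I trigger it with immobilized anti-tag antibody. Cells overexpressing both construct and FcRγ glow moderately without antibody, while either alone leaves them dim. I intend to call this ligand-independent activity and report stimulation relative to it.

Your construct has no carbohydrate-recognition domain, and that settles the wording. With intact dectin-2, extra FcRγ can reveal binding to the culture's own glycans, and I would request about two days in mannose versus galactose before you named the baseline. Your receptor has no site for those glycans to bind or for mannose to block.

Go ahead and describe it as ligand-independent activity associated with coexpression. Show both single-expression controls, include an isotype-coated well, and report the anti-tag response relative to the untreated cells.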